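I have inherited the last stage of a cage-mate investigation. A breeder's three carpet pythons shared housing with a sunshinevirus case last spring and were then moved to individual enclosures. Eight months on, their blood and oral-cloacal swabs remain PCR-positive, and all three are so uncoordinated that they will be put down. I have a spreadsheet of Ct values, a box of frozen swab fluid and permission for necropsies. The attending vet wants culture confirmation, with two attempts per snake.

I should culture each snake's lowest-Ct swab, clarified and passed through a 0.45 µm filter, and then its pooled liver and kidney. Searching the whole spreadsheet matters most, since shedding rises and falls and last spring's samples may beat this week's. The signs tempt me towards brain, but after so many months it tends to show lesions without yielding virus. Dirty swabs worry me less with filtration and antimicrobials in the medium. The evidence for this order is slim, so I will verify growth by qPCR and keep spare fluid.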